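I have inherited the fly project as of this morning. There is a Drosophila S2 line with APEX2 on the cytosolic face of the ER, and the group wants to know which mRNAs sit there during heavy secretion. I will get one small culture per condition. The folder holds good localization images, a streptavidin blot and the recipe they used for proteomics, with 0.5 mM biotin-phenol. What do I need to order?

I need biotin-aniline, enough to use at 5 mM. The proteomics dose would cost me RNA, and concentrating biotin-phenol tenfold would pull in off-target transcripts. Concentrated biotin-aniline should recover more while staying local, even with just 10 seconds of 1 mM peroxide, and alone it should barely harm the cells. That expectation rests on human HEK293T cells, so I will try 0.5 and 5 mM in ours. The higher dose wins if RT-qPCR shows greater recovery of a secretory mRNA with an undiminished ratio to a nuclear RNA's recovery.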